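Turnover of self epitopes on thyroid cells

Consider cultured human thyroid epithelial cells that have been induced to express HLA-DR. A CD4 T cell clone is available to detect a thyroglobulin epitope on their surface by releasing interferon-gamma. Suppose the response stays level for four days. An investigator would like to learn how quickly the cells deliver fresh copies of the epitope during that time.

A level signal can reflect either stable complexes or rapid replacement. Delivery becomes visible when the surface is cleared and allowed to refill.

Class II should not be presumed to withstand acid. In B cell lines transformed with Epstein–Barr virus, both MHC classes lose their detectable epitopes after 20 minutes at pH 3.1 on ice, and the cells survive to present again. Thyroid cells lie outside that evidence, so the procedure begins with a trial of conditions.

Expose washed cells on ice to 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1, for either one to three minutes or 20 minutes, alongside a mock treatment. Neutralise with excess medium and wash. With antigen still available, measure viability and recognition immediately and two days later, fixing targets at collection and including an antigen-negative background.

If cells die or fail to recover, try milder conditions. If recognition persists, adjust the exposure and retest. Adopt the mildest treatment that gives survival, complete loss and return, and follow resupply by sampling recultured cells beside untreated ones.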